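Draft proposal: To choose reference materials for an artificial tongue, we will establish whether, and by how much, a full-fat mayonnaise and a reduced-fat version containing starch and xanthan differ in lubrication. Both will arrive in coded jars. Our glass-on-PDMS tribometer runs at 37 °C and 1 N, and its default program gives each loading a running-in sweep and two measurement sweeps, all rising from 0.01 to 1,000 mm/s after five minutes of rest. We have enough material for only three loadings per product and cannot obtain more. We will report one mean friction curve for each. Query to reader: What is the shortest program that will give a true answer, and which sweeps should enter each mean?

Discarding the running-in sweep and averaging the next two is sensible when running-in changes only the surfaces and leaves the lubricant as it was. That is doubtful for mayonnaise. By the end of the first sweep, the material in and around the contact has been sheared at up to a meter per second, well beyond speeds in the mouth.

In the full-fat product, that treatment could coalesce droplets and leave oil on the hydrophobic PDMS. In the reduced-fat product, it could break swollen starch granules and release oil as well. Xanthan can largely recover during five minutes of rest, but coalesced droplets and broken granules cannot. The later sweeps could therefore agree beautifully while describing two similar oil films, hiding a real difference between the products. Unequal damage could also exaggerate one.

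The first sweep has weaknesses of its own. New PDMS can change as it beds in, but that can be dealt with before any mayonnaise is used. The slowest points involve little sliding and may include start-up behavior, although both products get the same rest and starting history. The fastest points will include some breakdown, but that is part of how a fresh sample responds to this ramp. None of these favors material that has already been through the whole range and spent longer drying at 37 °C.

Dropping the repeats costs little precision, because sweeps on one loading are not independent replicates. You have three per product either way. Oil carried over between loadings matters more, since it would undo the fresh start.

Run one rising sweep per fresh loading after the five-minute rest, and average the three first sweeps for each product, showing their spread. Make sure the software records this sweep, which it normally treats as running-in. Give each loading clean glass and new PDMS, run in beforehand without mayonnaise. Irreversible shear damage is a risk rather than a certainty, but I am fairly confident this program best represents the products as supplied.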